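It is tempting to blame a weak degradation assay when some protein survives it. But lysate used to synthesise the protein can already have added phosphates, speeding its conversion to a protected form. The trouble precedes the assay.

Similarly, a low count of modified uridines in digested transfer RNA need not mean scarcity. Some emerge as a heavier product, probably created by the digestion itself. Both errors point back to side reactions during preparation.

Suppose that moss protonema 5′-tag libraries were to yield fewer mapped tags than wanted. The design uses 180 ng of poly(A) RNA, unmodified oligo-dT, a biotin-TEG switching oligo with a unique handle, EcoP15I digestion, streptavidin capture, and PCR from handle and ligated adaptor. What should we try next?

Look upstream for an enzyme with more than one possible substrate, since its side products can displace the intended one.

| Case | Agent | Unwanted form | Reads low |
|---|---|---|---|
| Protein | Lysate kinases | Prematurely phosphorylated protein | Degradable fraction |
| Transfer RNA | Probably digestion enzymes | Heavier product | Uridine modification |
| Library | Probably reverse transcriptase | Primer joined to handle | Share of true tags |

Harsher bead washing would waste effort if the byproduct itself carries biotin.

Search the unfiltered reads for primer sequence in both orientations. If it is common, remake the libraries with 5′ biotin-TEG on the oligo-dT as well as the switching oligo, at about 1.2 µM each. Limited qualitative evidence shows suppression, possibly by obstructing the primer's end. Newly captured poly(A) fragments lack the handle needed for exponential amplification. Repeat the search to measure the improvement.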